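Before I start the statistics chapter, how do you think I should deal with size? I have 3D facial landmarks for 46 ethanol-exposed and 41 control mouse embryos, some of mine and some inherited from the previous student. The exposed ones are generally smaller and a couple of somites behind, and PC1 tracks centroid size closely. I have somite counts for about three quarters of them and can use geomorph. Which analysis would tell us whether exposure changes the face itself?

I'd compare shape at a common size, using procD.lm(coords ~ batch + log(Csize) + exposure), where batch is each combination of operator and fixation protocol. Test the size by exposure interaction first, and if slopes differ, compare predicted shapes at sizes both groups reach. With little overlap, you'll need younger controls. Keep PC1, since it may contain exposure effects too.

Then refit the staged subset with and without somite count. An effect that survives both size and stage suggests an altered face, while one that shrinks towards zero fits delay. Report the unadjusted result too.

Because exposure is assigned to dams, permute whole litters or confirm the result on litter means. Before any of this, re-landmark about 15 inherited embryos blind and check that every batch contains both groups, as operator and fixation differences can mimic exposure. Bouin's can cut centroid size by about a quarter, far more than formaldehyde with glutaraldehyde. Shrinkage varies between labs, so if protocols differ, correct sizes using spare embryos photographed fresh and after scanning. Rescaling won't undo shape distortion.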